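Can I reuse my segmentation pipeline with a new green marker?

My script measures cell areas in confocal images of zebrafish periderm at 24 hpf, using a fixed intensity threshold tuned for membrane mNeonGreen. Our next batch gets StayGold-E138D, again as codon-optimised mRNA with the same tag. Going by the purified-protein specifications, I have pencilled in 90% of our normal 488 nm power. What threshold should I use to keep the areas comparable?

Fix the power first, or faint borders will vanish and cells will merge. Expect E138D to give half your mNeonGreen signal, so start at 200%. Even conservative use of purified-protein specifications can miss twofold. In such embryos, mBaoJin also trails mNeonGreen and mStayGold just ties it. Their benefit is bleach resistance.

These are single-microscope estimates, so co-inject equally tagged mScarlet3 mRNA and compare background-subtracted green/red ratios at identical settings. Below saturation, use old power × mNeonGreen ratio ÷ E138D ratio. Once raw signal matches, try your existing threshold and inspect the outlines.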